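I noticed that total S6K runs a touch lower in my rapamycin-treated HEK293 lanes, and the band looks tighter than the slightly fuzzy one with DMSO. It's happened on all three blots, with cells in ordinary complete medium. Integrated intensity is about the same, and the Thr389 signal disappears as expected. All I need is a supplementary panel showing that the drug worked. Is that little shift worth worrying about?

No, that shift is what rapamycin should do. S6K phosphorylated at several sites migrates more slowly, giving a fuzzy band, and inhibiting mTORC1 collapses it into a tighter, faster one. With unchanged integrated intensity and loss of Thr389 on three blots, you have what you need.

Show phospho-Thr389 above total S6K from one representative experiment, with a size marker and enough room in the crop to see the shift. If you quantify, use equal boxes large enough to include the whole fuzzy band. Give the dose, duration and replicate number in the legend, and add, "The faster migration of total S6K after rapamycin is consistent with reduced phosphorylation."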